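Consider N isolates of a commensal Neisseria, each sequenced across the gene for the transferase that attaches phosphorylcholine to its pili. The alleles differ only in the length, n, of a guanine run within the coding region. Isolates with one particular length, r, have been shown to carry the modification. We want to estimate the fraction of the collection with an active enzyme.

Slippage during replication adds or removes bases, leaving a difference d = n − r. Because ribosomes read triplets, three cases follow.

When d = 0, the protein is the proven one, so predict ON. Let A count these isolates.

When d is not divisible by three, downstream codons are read in the wrong frame. Predict OFF, unless the shift comes late enough to spare the functional protein.

When d is a nonzero multiple of three, the frame survives, but the protein gains or loses |d|/3 glycines. Calling it ON requires a further premise, that the enzyme tolerates the change. That premise can fail for a single added glycine, although the evidence is limited to one enzyme. Let U count these unresolved isolates.

Since anywhere from none to all of them may be active, the predicted fraction lies between A/N and (A + U)/N. Scoring by frame alone silently picks the upper limit and may overcount by U/N.

To shrink U, assay several independent isolates per length with active and frameshifted controls, verifying tract length and pilin expression. Consistent modification moves that length to ON, and consistent absence moves it to OFF.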